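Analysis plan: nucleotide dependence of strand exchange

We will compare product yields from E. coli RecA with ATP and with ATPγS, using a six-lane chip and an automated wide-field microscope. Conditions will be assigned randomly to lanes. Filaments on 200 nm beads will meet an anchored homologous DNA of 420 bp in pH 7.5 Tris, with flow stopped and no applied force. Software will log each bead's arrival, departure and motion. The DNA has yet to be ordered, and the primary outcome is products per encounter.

The natural first choice would be to anchor a plain PCR product and image more fields if events prove scarce. However, working experience with short blunt targets at pH 7.5 is that they form almost no stable tethers, so more fields could leave us comparing two backgrounds. We will use a two-tailed target, for which roughly 10–20% of encounters become stable.

**Target.** The 5′-digoxigenin anchor will be complementary to the 5′-biotin invading strand. A shorter, centered outgoing strand will leave 35–40 nucleotides bare at each end. Each strand will come from a PCR in which the unwanted strand's primer is 5′-phosphorylated, followed by lambda exonuclease digestion (10 µg DNA, 50 U, 100 µL, 37°C, 3–4 hours). We will gel-purify before and after annealing, then load BSA-blocked anti-digoxigenin lanes below 1 nM.

**Reactions.** Filaments will form for 30 minutes at 37°C from 2 µM RecA, 0.5–1 nM invading strand and 300 pM streptavidin beads in Tris with 10 mM magnesium acetate. One arm will contain 2 mM ATP with regeneration, and the other will contain ATPγS. Each will have a matched RecA-free lane.

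**Capture.** We will record for 15 minutes and wash without RecA or nucleotide. Capture efficiency will be the number of wash-resistant tethers divided by the number of encounters exceeding 200 ms. We anticipate backgrounds of 1–3% with ATP and about 5% with ATPγS. Markedly higher RecA-free capture will prompt repurification of the target.

**Products.** ATPγS lanes will be stripped of bound RecA with 0.025% SDS before motion is measured. Only tethers whose Brownian motion matches a full-duplex standard will count, which should be about two thirds.

**Comparison.** We will subtract each arm's RecA-free products per encounter, then report the difference between nucleotides with a confidence interval based on replicate chips.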